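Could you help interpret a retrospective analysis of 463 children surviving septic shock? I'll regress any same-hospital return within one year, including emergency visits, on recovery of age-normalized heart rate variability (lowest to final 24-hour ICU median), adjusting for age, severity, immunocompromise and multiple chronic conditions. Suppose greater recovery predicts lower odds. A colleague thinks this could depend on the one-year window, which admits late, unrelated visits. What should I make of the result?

Let's split the year's returns into two piles: those connected to the child's condition after shock, and background visits such as injuries and ordinary infections. Lengthening the window adds proportionally more to the second pile. If those visits really are unrelated to heart rate variability recovery, they fall on good and poor recoverers alike, which generally pulls our odds ratio toward one. They could hide an association, but they are a poor explanation for finding one.

To create our result, late visits would have to be substantially more common in poor recoverers while early visits showed no difference. Chronic frailty could link poor recovery to late visits, but frail children return early too, and we have adjusted for immunocompromise and multiple chronic conditions. Some residual confounding is likely with any window, and it would limit a causal claim more than a prognostic one. Nor does late mean unrelated, since the consequences of septic shock can last many months.

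Now let's look at the predictor. We are measuring the rise from the lowest value, so a small recovery can mean either that variability stayed depressed or that it never fell far. Severity adjustment absorbs some of this, and adding the nadir to the model would let us compare children who started equally low. That helps identify which part of the trajectory carries the information, but it gives us no reason to discard the association.

So we should take the result as it stands: among these survivors, greater recovery of variability is associated with lower adjusted odds of returning to this hospital within a year. The window is unlikely to explain it, and we would expect a 30- or 90-day analysis to point the same way, with fewer events and wider intervals. We can report recovery as a candidate prognostic marker for all-cause returns, without claiming that raising variability would prevent them.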